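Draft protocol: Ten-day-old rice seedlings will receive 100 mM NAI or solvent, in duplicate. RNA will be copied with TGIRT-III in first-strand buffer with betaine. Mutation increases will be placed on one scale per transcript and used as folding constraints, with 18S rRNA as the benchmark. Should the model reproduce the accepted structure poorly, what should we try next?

Comments: A single scale assumes that all four bases report flexibility equally well. Whenever one class of site answers an assay faintly, its members seem to lack the property being measured, and collecting more data only makes that error more precise. Here a faint base would be scored as paired, and the software could force its loops into helices.

The base to suspect is adenine. Although strong in other SHAPE protocols, it can show the smallest mutation increase with NAI and TGIRT-III, possibly because the enzyme seldom converts its adducts into mutations. The evidence comes from one Arabidopsis protocol, so rice needs checking, and these corrections are untested.

1. Keep positions with at least 1,000 reads in both libraries, and subtract control rates from treated rates.
2. Before normalizing, divide adenine's mean increase by that of the other bases in each replicate.
3. Compare bases at accessible, unpaired rRNA positions. Weak adenines there implicate the assay.
4. If weak adenines still distinguish paired from unpaired sites, try normalizing each base separately. If they don't, omit their constraints.
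5. Refold, and keep the change only if agreement with the accepted structure improves.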